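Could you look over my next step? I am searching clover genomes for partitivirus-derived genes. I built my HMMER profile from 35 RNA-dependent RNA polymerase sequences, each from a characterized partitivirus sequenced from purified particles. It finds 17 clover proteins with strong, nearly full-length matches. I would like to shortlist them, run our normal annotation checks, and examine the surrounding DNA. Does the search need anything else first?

Shortlisting by profile score is standard, and its weakness is that a profile recognizes whatever it was trained on. That causes trouble when the alignment includes reverse transcriptase relatives, as those behind Pfam's PF05919 and PF00680 have. Yours contains only established partitivirus polymerases, so there is no mixed alignment to split into competing profiles.

Go ahead with your 17 candidates. During normal annotation, confirm the polymerase core and compare them with both viral polymerases and reverse transcriptases. Then look for clover DNA flanking each locus to establish integration.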